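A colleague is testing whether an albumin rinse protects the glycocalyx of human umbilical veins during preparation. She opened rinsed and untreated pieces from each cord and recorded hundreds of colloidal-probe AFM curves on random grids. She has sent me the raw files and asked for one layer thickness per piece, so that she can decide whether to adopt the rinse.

One thickness could mislead her. Dissected endothelium is likely to have bare stretches, whose stiffening with depth mimics a short brush. A rinse that preserved more area would then seem to thicken the layer.

I will fit F = (16/9)E√R δ^(3/2) near peak load, for probe radius R and indentation δ, obtaining modulus E and contact position Z₀. Separation is h = Z₀ − Z + d + δ, with deflection d and piezo advance Z. Provisional length L and density N come from F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9.

The essential step is to classify the curves with a two-component Gaussian mixture on log E and log L. I will throw away L and N for the short, stiff class. For each piece, she gets the fraction in the other, covered class, its geometric mean length, and effective coverage, which is that fraction times its mean NL.

The method has only modest backing, from mice. I will request a partial hyaluronidase digest, which should shift curves into the bare class while the centers stay similar.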